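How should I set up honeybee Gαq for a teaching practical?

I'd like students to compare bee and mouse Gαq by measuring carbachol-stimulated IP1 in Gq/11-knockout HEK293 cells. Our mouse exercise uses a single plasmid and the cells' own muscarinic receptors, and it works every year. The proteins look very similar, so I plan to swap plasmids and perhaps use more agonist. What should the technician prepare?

**Best answer:** You're asking an invertebrate protein to rely on the cells' native chaperone and receptor levels. Despite similar sequence, nematode Gαq can be silent that way even at 100 µM carbachol, and may respond only when RIC-8A and M3 are added jointly. Trying them separately could wrongly eliminate both. Prepare 10 cm dishes with 3 µg bee Gαq, 2 µg RIC-8A and 0.6 µg M3. Labs' outcomes are mixed and bees may behave differently, so before class, compare carbachol curves with neither, each and both additions against matching no-Gαq controls.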